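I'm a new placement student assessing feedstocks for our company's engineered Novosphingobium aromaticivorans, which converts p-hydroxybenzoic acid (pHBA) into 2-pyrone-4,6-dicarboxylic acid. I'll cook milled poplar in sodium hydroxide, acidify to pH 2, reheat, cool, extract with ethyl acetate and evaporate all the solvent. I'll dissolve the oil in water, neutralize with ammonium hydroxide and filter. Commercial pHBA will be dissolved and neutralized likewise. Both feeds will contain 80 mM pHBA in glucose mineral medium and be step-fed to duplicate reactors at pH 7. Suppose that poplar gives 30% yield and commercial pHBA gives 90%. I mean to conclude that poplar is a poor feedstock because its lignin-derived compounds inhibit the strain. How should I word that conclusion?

Matching the feeds at 80 mM pHBA matches only one ingredient, so I need to follow what else reaches the reactors. Alkali releases phenolics from lignin, and these could well inhibit the strain. But it also strips acetyl groups from hemicellulose and degrades sugars to formic, lactic and other acids. At pH 2, some of each will enter the ethyl acetate.

Most sodium salt from the cook and acidification stays in the aqueous layer, so I doubt that matters. The ethyl acetate itself is evaporated. That removes some acetic and formic acid too, but an oil can retain them, and the less volatile acids will stay. Filtering won't remove their soluble salts.

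Then there's the ammonium hydroxide. Neutralizing both feeds the same way sounds like a control, but the dose is set by total acid. Commercial pHBA needs about one equivalent, giving roughly 80 mM ammonium. The poplar oil needs that plus enough for every other acid present, possibly several times as much. Step-feeding could then build up ammonium and carboxylate salts in the poplar reactors. Holding pH 7 keeps free ammonia low, but doesn't equalize the salt load or nitrogen supply. I haven't measured either, so this is a rival explanation rather than an established cause.

A gap from 90% to 30% is unlikely to be noise if the duplicates agree. Still, yield alone doesn't demonstrate inhibition, and one preparation can't condemn the wood.

I'll write: "Poplar extract prepared by this process gave 30% yield, versus 90% for commercial pHBA, in duplicate reactors. The cause was not established. The extract probably required more ammonium hydroxide, so ammonium salt loading may have contributed, as may co-extracted acids and lignin-derived compounds. These results do not show that poplar itself is a poor feedstock." I'm confident the comparison supports no stronger claim.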